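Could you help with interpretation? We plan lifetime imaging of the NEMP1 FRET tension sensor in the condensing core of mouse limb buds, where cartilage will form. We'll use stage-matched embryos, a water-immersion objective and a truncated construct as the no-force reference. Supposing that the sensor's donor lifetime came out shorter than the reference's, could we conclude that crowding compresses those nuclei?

That inference depends on a rebuilt version of your system representing its resting state. Rebuilding can itself mimic the change you seek, making the real change look small or backwards. A fungal strain engineered so that a gene can be switched off may be defective before anyone switches it, which understates the gene's importance.

For you, the rebuilding is truncation. If it lengthens lifetime, as tension does, even a stretched sensor could look compressed.

So no, you couldn't. Although truncated controls ordinarily read shorter, NEMP1's reads longer in limb buds, and relaxing actomyosin takes the sensor further below it. This rests on one laboratory's work, with no proven cause.

Compare both means with donor-only, and check that the truncated construct localises properly and reads similarly in core and periphery. Estimate the fast decay from the whole field and don't average it in, as it is probably autofluorescence. Then confirm that Rho-kinase inhibition shortens your sensor's lifetime, and report core against periphery using that sensor alone.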